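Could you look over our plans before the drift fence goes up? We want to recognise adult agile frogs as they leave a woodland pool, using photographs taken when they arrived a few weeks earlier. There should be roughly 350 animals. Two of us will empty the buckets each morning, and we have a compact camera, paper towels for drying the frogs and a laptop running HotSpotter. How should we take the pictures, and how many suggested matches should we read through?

Photograph each frog underwater while your partner holds its legs in a standard pose. Towels reduce shine, but muscles and bumpy skin still cast shadows, even in shade, and these hide pigment and give the software false features. Water largely removes both shadows and gloss. Holding the legs exposes markings that a sitting frog conceals and a swimming frog shows differently each time.

1. Rinse off the bucket dirt in a separate bath.
2. Put just enough clean, amphibian-safe water to cover the frog in an unpatterned tub. Change it whenever debris or bubbles appear.
3. Have your partner take the ankles and briefly submerge the animal, back upwards. The legs should be eased backwards, never twisted or pulled fully straight, with fingers clear of the lower-leg bands.
4. Shade the tub with an umbrella and switch off the flash. Once the water is still, photograph the entire frog square to its back.
5. Keep the best frame. Frogs may lighten or darken before leaving, so save a few exposure curves and apply whichever shows the pattern most clearly.
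6. Select the body and legs, with every image facing the same way. Leave fingertips in if removing them would cost pattern.

To set your reading depth, query verified recaptures against about 350 images, with one true match for each. Divide the number of true matches ranked worse than k by the number of pairs queried. This is the false rejection rate, and you should calculate it for k of 1, 10 and 20. Choose the shortest list with tolerable losses. Examine failures for features matched on shadows or background, and give observers some frogs with no match to reveal false acceptances.

Expect the right frog to come first nearly always. Support for this is narrow and comes from indoor photography, however, so run that check early at your fence.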